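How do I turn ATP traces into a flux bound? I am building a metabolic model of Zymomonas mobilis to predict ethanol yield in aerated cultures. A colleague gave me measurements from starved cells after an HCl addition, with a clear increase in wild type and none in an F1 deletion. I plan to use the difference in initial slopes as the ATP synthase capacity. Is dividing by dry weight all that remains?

The difference may not belong entirely to the synthase. After starvation, an F1 deletion can be poor at making ATP even by glycolysis, so its silence is ambiguous. An FO deletion that metabolizes normally can still show an acid-induced rise, for reasons that remain unclear. Your subtraction would assign that portion to the synthase as well.

Ask your colleague to run wild type and both deletions, checking that no wild-type copies persist in this polyploid organism. Each starved batch needs parallel acid, mock and 5 mM glucose additions. Express ATP per biomass, take the change from time zero, and deduct the mock's change.

Only a mutant whose glucose response resembles wild type can serve as background. Wild type minus that mutant after acid gives a provisional synthase-dependent amount, with the mutant's own rise left unassigned. If neither qualifies, you have no estimate.

Even a sound estimate describes starved cells under an imposed pH gradient. It cannot establish oxidative phosphorylation during growth, so your yield model needs separate evidence from growing cultures.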